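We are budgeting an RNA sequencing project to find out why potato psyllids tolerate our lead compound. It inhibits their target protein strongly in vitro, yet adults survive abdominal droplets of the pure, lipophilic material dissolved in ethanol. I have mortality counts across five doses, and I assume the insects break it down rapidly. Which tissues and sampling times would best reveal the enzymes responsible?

Hold the sequencing until you have retested with 0.01% Tween-80. Fully dissolved lipophilic compounds can fail by contact without surfactant, so survival does not yet imply detoxification. Dilute a 1% ethanolic Tween-80 stock hundredfold in ethanol, and use it for every dose and the control. Run matching ethanol-only doses with their own control, then compare deaths at 24 hours. Evidence across compounds is limited, which makes this pairing necessary. If killing appears only with surfactant, formulation was limiting. If both fail, try synergists or injection before searching for enzymes.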